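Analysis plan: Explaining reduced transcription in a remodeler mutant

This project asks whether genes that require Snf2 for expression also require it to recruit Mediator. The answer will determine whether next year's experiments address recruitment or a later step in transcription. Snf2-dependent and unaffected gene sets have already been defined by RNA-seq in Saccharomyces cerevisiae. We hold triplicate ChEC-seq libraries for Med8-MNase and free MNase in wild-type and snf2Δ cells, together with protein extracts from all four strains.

A hasty analysis could report failed recruitment where Mediator is still present, sending the project after the wrong mechanism. The deletion may change expression of free MNase and its access to chromatin. If only the control's depth-scaled signal rises k-fold, a fusion-to-control score falls by log2(k) with no change in binding.

We will first compare fusion and free-MNase abundance between genotypes by western blot and overlay the depth-scaled controls. If either comparison shows a difference, each library will supply its own reference. We will use transcription end sites (TESs), which are nucleosome-depleted, should lack Mediator, and undergo the same digestion as upstream DNA.

1. We will obtain U by summing signal across the 500 bp upstream of each transcription start site, according to strand.
2. We will obtain T from the 500 bp centered on that gene's TES.
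3. Both will be expressed as counts per million and averaged across agreeing replicates. The minimum TES count will be set where replicate ratios become unstable.
4. We will calculate E = log2(U/T) per strain and D = E(snf2Δ) − E(wild type).
5. Free-MNase E will be plotted alongside. It will never be divided into or subtracted from the fusion score.
6. We will compare E between genotypes within each predefined set using a Wilcoxon rank-sum test.
7. We will repeat the analysis excluding TES windows that overlap a neighbor's bound upstream region.

Interpretation requires low, similar control scores and a wild-type fusion score clearly above them. Negative D concentrated in Snf2-dependent genes will favor recruitment experiments, unless the control shifts comparably. Reduced signal will remain ambiguous if the fusion is less abundant. Unchanged E will not exclude small losses, especially if the fusion cuts weakly.

We will abandon this score if Med8 binds gene ends or the deletion selectively alters their accessibility. It measures relative enrichment, has limited validation, and cannot support individual gene calls, so ChIP confirmation will precede our decision.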